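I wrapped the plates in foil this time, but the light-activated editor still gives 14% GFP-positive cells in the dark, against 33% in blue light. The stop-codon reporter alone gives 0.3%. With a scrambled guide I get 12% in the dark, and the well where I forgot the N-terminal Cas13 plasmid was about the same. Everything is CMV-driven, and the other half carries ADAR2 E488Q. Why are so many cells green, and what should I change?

Most likely the ADAR2 half is editing the reporter on its own. The background needs neither the correct guide nor the N-terminal half, so stray light and spontaneous reassembly explain little of it. Light controls only recruitment of an always-active enzyme. E488Q is hyperactive, and CMV supplies enough to edit without being targeted, probably at folded regions of the reporter RNA. Your guide adds only about two points, so shortening or redesigning it would leave most of the leak.

I'd make these changes, starting the first two together:

- Compare E488Q with wild-type ADAR2 and the more specific E488Q/T375G at matched expression. Both may cost some induced signal. Don't count on E488Q/T490A to be quieter, as it can raise both dark and induced editing.
- Titrate the ADAR2 half to one-third, one-tenth and one-thirtieth of its current amount, keeping the other plasmids constant and topping up with empty vector. If that improves the ratio, a weaker promoter such as PGK is the longer-term version.
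- Reduce the reporter too, and compare GFP intensity against a transfection marker, because a little editing can push a bright cell over the gate.

Run each variant and dose in light and dark with targeting and scrambled guides. Also include reporter plus the ADAR2 half alone, with no guide, since your missing-plasmid well was a single accident. If that gives about 12% at the original dose, you have confirmed the cause. Sanger sequencing of reporter cDNA will show the actual editing level.

Choose the variant and dose with the best light-to-dark ratio that still gives usable signal. If none is good enough, move to a design that splits the deaminase itself, so that neither half is active alone.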